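When does a blank mean only that the test was too gentle?

Clusters of the enzyme CaMKII are detected by centrifuging them out of solution. A force sufficient for the alpha form barely collects beta clusters, which are probably smaller or less dense, so real clustering is overlooked.

In auditory brain slices, weak stimulation of an input pathway avoids bursts of network activity, probably started by a few excitable neurons. It can also leave many directly connected cells silent. In each case, something able to respond is never pushed hard enough.

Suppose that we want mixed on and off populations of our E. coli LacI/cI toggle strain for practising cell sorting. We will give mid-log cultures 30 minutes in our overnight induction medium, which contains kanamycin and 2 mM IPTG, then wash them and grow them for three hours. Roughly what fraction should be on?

A strength established under generous conditions is here facing a stricter test, where it may yield nothing instead of proportionately less. IPTG is our force or current, and briefly exposed cells are our uncollected clusters or silent neurons. Expect few or none on, wrongly suggesting that half an hour is inherently too short.

The minimum pulse shifts with dose. A toggle needing hours at 2 mM can switch a third to a half of its cells in 30 minutes at 10 mM. There are no bursts to suppress here, but toxicity and carryover need controls.

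1. Cross 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, plus overnight, checking growth.
2. Wash twice and grow for several doublings. A pulsed construct lacking the feedback repressor should end up off.
3. Gate against uninduced cells, and choose the dose and duration that give the mixture you need.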